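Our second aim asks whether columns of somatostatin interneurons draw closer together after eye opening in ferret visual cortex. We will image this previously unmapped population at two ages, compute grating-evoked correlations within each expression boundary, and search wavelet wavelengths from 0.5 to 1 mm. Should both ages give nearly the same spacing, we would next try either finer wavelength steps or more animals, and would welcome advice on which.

Both options sharpen an estimate without asking whether the thing estimated exists. An optimiser must settle somewhere, and given a flat signal with a border, it probably settles on whatever suits the border. Greater precision would only pin that value down more tightly.

Here the border is the limit of expression. If these interneurons are broadly coactive, each age could return a wavelength toward the upper end of your range, close to true ferret column spacing. You would conclude that columns are stable through eye opening, possibly without having measured columns at either age.

The next step should be to test whether your fit gives the same answer when there are no columns. Replace the values inside every animal's boundary with one constant correlation, rerun the unchanged search, and compare real with uniform results by a paired test at each age. Also apply those boundaries to clearly modular maps, whose spacing should survive if the regions are adequate. Add animals for the age comparison only if both groups show repeating patches and differ from their uniform results. For a group that fails, state that spacing could not be established.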